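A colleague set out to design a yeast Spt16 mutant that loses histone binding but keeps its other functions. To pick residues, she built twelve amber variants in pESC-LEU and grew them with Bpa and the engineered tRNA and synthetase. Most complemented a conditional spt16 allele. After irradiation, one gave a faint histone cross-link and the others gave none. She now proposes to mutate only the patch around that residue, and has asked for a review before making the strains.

The choice of patch is premature, because the eleven negatives may reflect the vector. Alongside LEU2, pESC-LEU carries the tRNA3-Leu gene, which reportedly makes Bpa incorporation much poorer. She may be overlooking most of the binding surface. Complementation offers little reassurance, since an ordinary amino acid inserted at the amber codon could yield functional Spt16 that cannot cross-link. Whether the leucine tRNA causes such misreading or hampers the engineered tRNA is unresolved.

Her priority should be a repaired backbone. She should locate the tRNA gene, which begins 463 nucleotides before the LEU2 start codon, and establish that HpaI and SfoI cut the empty vector only there. She can then drop out the segment between them and recircularize the purified, blunt-ended plasmid. Inverse PCR that spares the LEU2 promoter is the fallback. The product needs a sequenced junction and must still allow growth without leucine.

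In that backbone, SPT16 and its own promoter should replace the galactose promoters. The reading frame should end in a triple FLAG tag and a stop other than amber. Each variant gets one amber codon, and the parent serves as a control.

Before remaking all twelve, she should blot a few after growth with and without 0.5 mM Bpa. Abundant full-length protein in the unsupplemented culture would reveal background readthrough. She also needs a position known to contact a partner such as Pob3. After about 54 kJ per square meter of 365 nm light, given over 15 minutes on ice, it should show a shift that disappears when either Bpa or light is omitted.

The interference has been described only qualitatively, so testing her faint positive on both backbones is worthwhile. Once the control works, she can repeat the scan and choose residues, bearing in mind that Bpa samples only about 3 angstroms around each position.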